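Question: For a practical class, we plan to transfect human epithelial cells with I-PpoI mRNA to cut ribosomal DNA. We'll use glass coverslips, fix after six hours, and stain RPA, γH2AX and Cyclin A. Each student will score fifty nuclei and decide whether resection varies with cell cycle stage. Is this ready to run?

Best answer: Your students will see just one moment, long after the trigger. By then a real difference can have closed, because the biology carries on in the meantime. The antioxidant tempol, for instance, lowers a damage marker in inflamed mouse skin within half an hour, yet a day later treated and untreated skin give similar readings.

Your two groups converge too, so the class could wrongly decide that stage doesn't matter. For the first two hours, nucleolar RPA appears almost exclusively in S/G2 cells. G1 cells join from about four, possibly because continued cutting keeps breaks open.

Prepare slides at 0, 1, 2, 4 and 6 hours. Have students compare stages at 1–2 hours, after confirming similar γH2AX, and report late G1 signal as a separate finding.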